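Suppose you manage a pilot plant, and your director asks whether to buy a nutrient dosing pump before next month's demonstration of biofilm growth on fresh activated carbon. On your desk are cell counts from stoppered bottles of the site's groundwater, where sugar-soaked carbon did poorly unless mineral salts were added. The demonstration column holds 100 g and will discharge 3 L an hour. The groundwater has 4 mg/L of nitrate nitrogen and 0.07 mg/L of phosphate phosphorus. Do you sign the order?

Before you sign, ask how much water each gram will meet. Those bottles tell you that one bottleful contains too few minerals. Your column gets 576 litres in eight days.

Multiply concentration by flow by time, and divide by dry mass. You get about 23 milligrams of nitrogen and 0.4 milligrams of phosphorus per gram. Now, what do the bacteria need? Load 24 milligrams of sucrose per gram, which is 10 milligrams of carbon, and the molar 100:10:1 rule asks for about 1.2 of nitrogen and 0.26 of phosphorus. The groundwater already delivers that, so you probably need no pump.

Would LB be a safer way to save the money? Probably not. With minerals arriving continuously and the sugar held on the granules, sucrose can give you several times as much biofilm.

Our knowledge here rests on one groundwater, so try both in small flowing columns before closing the purchase request. Don't recirculate, because then our arithmetic fails. And invite your visitors for about day eight. After two months, expect the bed to look much like one you never preloaded.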